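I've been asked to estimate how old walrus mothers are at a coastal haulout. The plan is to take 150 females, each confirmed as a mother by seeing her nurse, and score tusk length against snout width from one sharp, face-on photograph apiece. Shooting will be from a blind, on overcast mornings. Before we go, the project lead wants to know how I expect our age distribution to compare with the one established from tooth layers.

Matching calves to the wrong females is the obvious fear in a packed herd, but requiring nursing takes care of that well enough.

I'm less easy about letting one instant stand for the dimensions of a moving object. A camera records only the part of a length that runs across its view. Whatever runs into the depth of the scene is lost, and with no adjacent frames for comparison, the eye seldom notices a modest loss.

Here a nod takes length off the tusk and no width off the snout. A mother whose real ratio is 1.00, tipped by 25 degrees, reads about 0.91 and slips from 10–15 years into 6–9. So I expect our mothers to look younger than the tooth ages suggest, even if the two populations are identical. We could easily announce a shift toward earlier breeding that doesn't exist.

A sharp, face-on portrait can still foreshorten the tusk, so I'll ask for about 80 seconds of video around each selected moment, compare the frames, and measure the one with the tusk squarest to the camera. For a subsample I'll also score the first acceptable frame, to see how many mothers change class and in which direction. Something like a third might, though that figure is too loose to correct by. If we're held to single photographs, I'll report only 3–5 versus 6+ years, with a warning that the younger group is probably inflated.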